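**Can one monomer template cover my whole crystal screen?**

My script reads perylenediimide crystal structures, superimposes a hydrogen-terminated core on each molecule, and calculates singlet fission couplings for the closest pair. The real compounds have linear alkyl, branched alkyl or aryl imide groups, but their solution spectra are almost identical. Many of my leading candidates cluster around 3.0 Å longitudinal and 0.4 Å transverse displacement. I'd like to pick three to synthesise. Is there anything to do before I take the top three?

**Top answer**

Yes, put the substituents back and look at each pair. Your leaders fall where side chains tend to rest over the neighbouring core. Solution spectra describe separate molecules and cannot reveal what that contact does to a coupling. The change can approach twofold and go in either direction, so no single correction will rescue the ranking.

Have the script list the substituent atoms nearest the partner's core carbons, and use displacement only as a warning flag. Where substituents stay clear, your template is fine for approximate values. Where they touch, rebuild the dimer with the chain retained through the touching atoms, all in their crystal positions. Longer linear chains need ethyl or more, as methyl misses the contact too.

Next, compute each flagged pair's coupling with both the trimmed and the complete group at one cheap level. Enlarge the fragment until they match, then reuse it. The ethyl guideline rests on a narrow set of calculations, so your branched and aryl groups need their own checks.

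Finally, sort again, treating candidates as tied unless their separation is clearly larger than the trimming error.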